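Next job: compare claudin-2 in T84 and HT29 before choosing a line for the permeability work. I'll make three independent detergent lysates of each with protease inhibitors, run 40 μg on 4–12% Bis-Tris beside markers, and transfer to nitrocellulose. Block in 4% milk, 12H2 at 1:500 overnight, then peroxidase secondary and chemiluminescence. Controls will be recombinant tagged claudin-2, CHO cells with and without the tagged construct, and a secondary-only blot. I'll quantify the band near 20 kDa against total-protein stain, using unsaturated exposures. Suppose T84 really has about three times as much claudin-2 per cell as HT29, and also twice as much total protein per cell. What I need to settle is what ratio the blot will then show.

The ratio depends on what each lane represents. Loading 40 μg compares equal amounts of protein, and T84 cells contain twice as much protein each, so the T84 lane holds half as many cell equivalents as the HT29 lane. Half as many cells, each with three times as much claudin-2, supply 1.5 times as much target. Normalising to total-protein stain corrects loading and transfer errors but keeps the comparison on that same per-protein basis.

Unequal extraction could shift this figure, because claudin-2 is a membrane protein and some junctional material can resist mild detergent. To erase the difference, recovery from T84 would have to be about a third lower than from HT29. That is conceivable with very gentle lysis, but claudin-2 is generally recovered well in ordinary strong detergent buffers, and nothing given suggests such a bias. A single check of the pellets would be reasonable if only a mild detergent is used.

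A different protein near 20 kDa, such as another claudin, could also add signal and distort the ratio. It would need to contribute a substantial fraction of the band. The recombinant protein and CHO pair establish recognition of claudin-2, while the secondary-only blot excludes secondary antibody background. These do not exclude every cross-reaction in human cells, but there is no particular reason to expect a large one with this monoclonal. The tagged controls will simply run somewhat higher than the native band.

The blot should therefore show a T84 to HT29 ratio of about 1.5 to 1, within the linear range of detection. That is the correct measure of claudin-2 per unit of total protein, and is fully consistent with a threefold difference per cell. To recover the per-cell figure, measure protein yield from counted cells and multiply the blot ratio by the protein-per-cell ratio, giving 1.5 × 2 = 3.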